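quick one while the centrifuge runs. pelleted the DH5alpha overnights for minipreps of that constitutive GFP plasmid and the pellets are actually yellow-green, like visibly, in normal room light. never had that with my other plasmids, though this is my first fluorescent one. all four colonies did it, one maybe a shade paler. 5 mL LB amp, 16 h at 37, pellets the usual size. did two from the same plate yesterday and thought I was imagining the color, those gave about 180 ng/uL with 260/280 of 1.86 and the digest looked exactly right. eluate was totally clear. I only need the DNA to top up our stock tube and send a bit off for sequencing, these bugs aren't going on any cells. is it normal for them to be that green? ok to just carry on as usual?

Yes, that's normal, so carry on as usual. Constitutive GFP on a high-copy plasmid often makes enough protein to turn E. coli pellets yellow-green in room light. Yesterday's yield, 260/280 and digest all point to good DNA.

- The clear eluate is what you'd expect, because GFP is denatured during lysis and removed with the precipitate and washes.
- One slightly paler pellet is ordinary variation in growth, aeration or copy number. Prep it along with the rest.
- Keep the preps separate until the sequencing is back, then top up the stock from a confirmed one. Either of yesterday's is concentrated enough to send now.

If you have any culture left, mix 500 µL with 500 µL of sterile 50% glycerol and freeze it at -80 °C, labeled to match the prep you sequence. Your next top-up can then start from a verified clone.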